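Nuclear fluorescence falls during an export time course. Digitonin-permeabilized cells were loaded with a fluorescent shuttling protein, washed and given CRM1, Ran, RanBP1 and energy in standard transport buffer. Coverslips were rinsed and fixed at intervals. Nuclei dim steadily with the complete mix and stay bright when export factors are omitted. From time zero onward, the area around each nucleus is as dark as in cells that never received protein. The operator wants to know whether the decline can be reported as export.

Divide nuclear cargo intensity by DNA stain intensity and plot the result against time, using the images already collected. Measure at least 30 cells per condition at each time, with identical acquisition settings. Plot the control lacking export factors on the same axes. Its steady signal argues against leakage, so the additional loss with the complete mix can be reported as export that depends on the added factors.

These assays can mislead when cargo binds cytoplasmic remnants and survives rinsing, because that material looks like protein that has left the nucleus. The sign is fluorescence around the nuclei before export begins. In that situation, 0.01% Triton X-100 in the transport mixes can lower the background, with antibody and dextran exclusion used to verify the envelope.

In this case, the surrounding area is at blank level from the start, so there is no bound cargo to suppress. It stays dark later because exported protein diffuses into the buffer and is rinsed away. Leave the buffer free of detergent and repeat the experiment with independent cell preparations.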